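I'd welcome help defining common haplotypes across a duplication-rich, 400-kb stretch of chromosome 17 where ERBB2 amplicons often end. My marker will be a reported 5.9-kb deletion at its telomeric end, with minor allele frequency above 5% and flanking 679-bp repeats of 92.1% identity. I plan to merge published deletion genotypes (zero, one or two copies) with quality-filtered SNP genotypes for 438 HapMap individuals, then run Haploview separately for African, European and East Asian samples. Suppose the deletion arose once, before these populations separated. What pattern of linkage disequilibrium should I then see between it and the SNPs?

A deletion that arose once began on a single haplotype, and should retain its nearest neighbouring alleles until recombination separates them. A misleading map despite clean quality checks would require something that breaks this association without producing obviously bad genotypes.

One candidate is repeated deletion through recombination between the flanking repeats, since copy counts cannot distinguish independent events. However, 92.1% identity over 679 bp means about 54 differences, or roughly one every 13 bases. Efficient nonallelic recombination generally needs long, nearly identical tracts, so these repeats give little reason to doubt the assumed single origin.

Another is that SNP assays in duplicated sequence may read a paralogue. Hardy-Weinberg, Mendelian and call-rate filters remove many such assays, and the survivors would have to dominate the nearby markers to erase the signal. Gaps in coverage and occasional discordant SNPs are much likelier.

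The expected pattern is therefore strong linkage disequilibrium with nearby SNPs, with D′ near 1 and the deletion on the same core haplotype in each population where it is common. High r² will occur only for SNPs whose alleles closely match the deletion in frequency, so the best tags may differ between populations. The association should decay with distance and across recombination hotspots, probably soonest in the African sample, and need not span all 400 kb. The plan is sound, with two, one and zero copies coded as the three genotypes of a biallelic marker, and SNPs included on both sides of the deletion.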